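Whatever I hold fixed in a fit, the adjustable numbers pay for it if I am wrong. Today's reading had two examples.

A flavoprotein's radical is counted by fitting absorbance with spectra of the isolated proteins. A bound partner can weaken the radical's absorbance, possibly by shielding it. Since the spectra cannot change, the count drops instead.

In fluorescence-guided surgery, leaked lamp light can tilt the background upward with wavelength. Software that forbids that tilt must put the light somewhere, and probably understates a faint tumour marker.

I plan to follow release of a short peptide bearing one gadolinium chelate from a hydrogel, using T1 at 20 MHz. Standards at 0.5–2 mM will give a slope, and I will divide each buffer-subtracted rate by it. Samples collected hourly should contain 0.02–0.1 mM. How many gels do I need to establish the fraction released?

That divisor fixes the response per molecule, just as the reference spectra and the background rule fixed theirs. Any error will land in my concentrations. Relaxivity, r1, can double between about 0.02 and 2 mM even for a short hydrophilic peptide, probably through self-association. If mine behaves that way, I will understate release and believe the missing probe is trapped, however many gels I run.

Before choosing a number, I will prepare eight standards from 0.02 to 2.5 mM from Gd-assayed stock, replicating the blank and the weakest ones. For each I will calculate r1 = [1/T1 − 1/T1(buffer)]/c. One divisor is acceptable only if those values agree. Otherwise I will read concentrations from the measured curve, and size the experiment from the scatter at its dilute end.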